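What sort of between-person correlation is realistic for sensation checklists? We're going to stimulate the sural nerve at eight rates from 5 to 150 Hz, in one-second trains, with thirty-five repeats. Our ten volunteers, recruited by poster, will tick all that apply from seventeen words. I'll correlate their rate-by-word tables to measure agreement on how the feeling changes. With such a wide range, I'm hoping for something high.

Consider what your calculation requires: two people must notice the same change and also file it under the same heading. When the headings overlap in meaning and people pick their own, the second condition often fails while the first holds. Each person can be quite consistent and still correlate badly with the rest.

Your slow trains might be "tapping" to one volunteer and "throbbing" to another, with the fast ones "buzzing" and "electric" respectively. Even if both cross over at precisely the same rate, their tables change in different places. So be prepared for a low value, which would be easy to misread as everyone perceiving rate differently. Subtracting each word's mean won't bring those places together. There's too little evidence to give you a dependable number, but the shortfall can be large.

Ask how different each pair of rates is for each volunteer, and correlate those distances between volunteers. Discard trials with no sensation, then run principal component analysis on each person's proportions, centering the columns without standardizing. Keep components covering 95% of the variance and take the 28 unique Euclidean distances, without the diagonal. Report the mean pairwise Pearson's r alongside your original measure.

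With your wide range, one sharp split between slow and fast trains could produce high distance agreement by itself. Plot the matrices, and if you see two clusters, recalculate the correlations within them.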